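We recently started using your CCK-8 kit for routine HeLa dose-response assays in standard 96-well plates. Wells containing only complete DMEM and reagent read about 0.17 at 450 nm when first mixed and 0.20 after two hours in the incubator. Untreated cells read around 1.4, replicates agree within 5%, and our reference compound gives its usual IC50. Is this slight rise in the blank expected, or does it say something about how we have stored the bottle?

Yes, that rise is expected, and it doesn't suggest a storage problem. The WST-8 in the reagent undergoes a little spontaneous reduction in culture medium at 37 °C, and a blank of around 0.1 to 0.2 is typical. Your untreated signal is seven times the blank, your replicates are tight and your reference IC50 is unchanged, so the assay is working well.

Carry on as you are, with these routine habits:

1. Include at least three blanks of medium and reagent on each plate, incubate them alongside the cells and subtract their mean final reading. Here that leaves about 1.2 for untreated cells.
2. For each new compound, add a cell-free well at the highest concentration, since coloured or reducing compounds can raise the reading. If one does, replace the medium before adding the reagent.
3. Keep the bottle tightly capped at 2 to 8 °C and protected from light. For longer storage, follow the label and avoid repeated freezing and thawing.

It is worth logging the blank from each run. A steady climb over several weeks, or reagent that has changed from its usual pinkish red towards orange, would be a reason to compare it with a fresh bottle in fresh medium.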